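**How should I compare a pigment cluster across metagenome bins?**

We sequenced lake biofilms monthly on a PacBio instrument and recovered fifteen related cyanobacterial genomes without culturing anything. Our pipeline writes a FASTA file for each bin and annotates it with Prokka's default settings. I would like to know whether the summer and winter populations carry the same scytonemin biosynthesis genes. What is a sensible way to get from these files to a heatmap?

Most people would feed antiSMASH the annotated bins, but use the FASTA files. Whatever the sequencer, default Prokka deletes coding sequences that overlap predicted RNAs. One shaky tRNA on the opposite strand can therefore masquerade as seasonal gene loss, and antiSMASH will not call genes afresh on contigs that already have them.

For every bin, run:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir bin01_out bin01.fa`

Prodigal now works without that filter. Draw the heatmap from these calls, matched by protein similarity and gene order, and verify empty cells with tblastn.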